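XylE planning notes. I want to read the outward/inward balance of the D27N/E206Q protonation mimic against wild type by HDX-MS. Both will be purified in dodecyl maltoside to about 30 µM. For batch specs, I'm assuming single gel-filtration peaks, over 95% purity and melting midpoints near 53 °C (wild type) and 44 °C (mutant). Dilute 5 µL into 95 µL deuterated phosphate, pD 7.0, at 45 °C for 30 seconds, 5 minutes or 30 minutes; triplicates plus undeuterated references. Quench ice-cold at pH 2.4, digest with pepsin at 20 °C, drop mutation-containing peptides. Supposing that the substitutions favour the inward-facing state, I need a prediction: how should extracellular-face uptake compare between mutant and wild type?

Amides exchange when their hydrogen bonds open, so HDX reports the outward/inward balance only while the protein stays folded. An inward-facing shift closes the extracellular side, which should lower uptake there and raise it on the cytoplasmic side.

However, labelling at 45 °C puts the mutant at its 44 °C midpoint. Roughly half could unfold, probably irreversibly in detergent, while wild type stays mostly folded. Expect higher mutant uptake on both faces, especially at 5 and 30 minutes, possibly with bimodal envelopes or aggregation losses. This would mask the extracellular protection.

Label both at 20–25 °C instead, with longer time points. An inward-favouring mutant should then show lower extracellular uptake.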